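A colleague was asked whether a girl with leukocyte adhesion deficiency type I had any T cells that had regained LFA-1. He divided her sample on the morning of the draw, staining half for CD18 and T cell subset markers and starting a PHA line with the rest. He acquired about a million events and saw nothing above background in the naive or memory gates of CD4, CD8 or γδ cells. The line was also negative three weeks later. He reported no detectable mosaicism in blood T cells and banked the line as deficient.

The report is sound and can go out as written.

A reviewer should always ask which cells a negative result came from. When LFA-1 reversion is confined to a few memory T cells, those cells can fail to proliferate with PHA or CD3/CD28 while the deficient majority expands normally. A finished line can therefore look entirely negative even though the patient carries revertants. Had the line been his only evidence, he would have needed to go back to uncultured blood.

Here, half of the sample was stained on the morning it was drawn. No expansion had taken place, so unequal growth could not have hidden anything. He also examined the memory compartment in each relevant lineage and collected enough events to see a small population. His conclusion rests on that measurement, and the later stain simply confirms the phenotype of the banked cells.

No repeat draw or division assay is needed. He should file the result with the assay's usual detection limit and use the line as deficient material.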